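Bright beads joined by threads of dim membrane can be all that remains of a fluorescent myelin sheath after its nerve fibre dies. A confocal microscope can show the threads as empty space, probably because they are too faint, while displaying healthy sheaths perfectly. Any detection limit suited to healthy material risks excluding damaged material.

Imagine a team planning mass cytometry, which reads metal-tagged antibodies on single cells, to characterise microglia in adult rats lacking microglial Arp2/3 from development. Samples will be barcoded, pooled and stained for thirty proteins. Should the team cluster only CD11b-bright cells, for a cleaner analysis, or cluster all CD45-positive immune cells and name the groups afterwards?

The first route demands normal brightness from cells whose condition may dim them. Its CD11b threshold acts as the microscope's detection limit, with the most altered microglia as the threads. Losing them would make the mutants seem healthier than they are. Here, though, the instrument records the dim cells, so only the analysis need change.

In one mouse model, developmental Arp2/3 loss produces reactive microglia that can stay CD45-low while splitting, for unknown reasons, into CD11b-high and markedly CD11b-low populations. Rats may differ, but the second route can find out. The team should keep all live, single CD45-positive cells, set aside lymphocytes, monocytes and neutrophils, and inspect the full CD11b range without presuming a CD45 rise. If a dim population appears, it should report that population's share for each animal.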